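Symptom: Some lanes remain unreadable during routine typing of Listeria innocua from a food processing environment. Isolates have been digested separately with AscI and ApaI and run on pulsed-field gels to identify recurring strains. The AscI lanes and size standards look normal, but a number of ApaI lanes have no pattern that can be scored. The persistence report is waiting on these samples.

Likely cause: Some clones are untypeable with ApaI. Methylation is a possible explanation, but it is untested. Discarding these samples can remove dominant, long-established strains from the report.

Diagnosis: Prepare a fresh plug and repeat once, including a control that ApaI is known to digest. An XbaI-cut standard says nothing about ApaI activity.

- If the control fails, correct the run.
- If neither enzyme digests the sample, suspect the plug.
- If only the sample's ApaI digest fails, score it "ApaI non-typeable" and stop repeating.

Remedy: Retain every acceptable AscI profile and cluster on that enzyme (Dice, UPGMA, 1.5% position tolerance). Build pulsotypes from the AscI pattern plus the ApaI pattern or non-typeable status. Judge persistence per plant against a preset span, such as six months. Identify single-enzyme matches as such and check representatives by sequencing.

Verification: Count failures by AscI type and by run, since rates elsewhere may not apply to your collection. Failures tracking a type suggest a strain property. Investigate any type that persists by AscI alone but disappears from the combined analysis.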